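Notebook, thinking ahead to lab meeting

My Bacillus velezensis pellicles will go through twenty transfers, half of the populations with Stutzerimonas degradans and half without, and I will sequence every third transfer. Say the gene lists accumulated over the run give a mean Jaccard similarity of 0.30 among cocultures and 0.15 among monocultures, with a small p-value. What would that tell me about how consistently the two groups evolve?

It would tell me that the cocultures share more of everything I detected. I couldn't yet say that about changes that last. Each gene hit fleetingly in one population adds to my denominator and nothing to my numerator.

In this pairing, a pooled difference can survive a 5% cumulative cutoff, yet once single-time-point mutations go, both similarities rise and significance is lost. The likely explanation is that unshared transients fill more of the monoculture lists. I can check that by counting each population's transient-only genes and their recurrence elsewhere, alongside depth and batch.

I need a second set of lists, restricted to mutations seen at least twice, fixed or not. I'll shuffle whole populations between treatments to test each version, and try restoring abundant mutations that first appear in my last sample.

If the means became 0.46 and 0.45, my gap would have depended on transients. If they became 0.50 and 0.35 without significance, I'd suspect poorer precision, and I wouldn't call the groups equal. Both versions go on the slide, and I'll claim a lasting difference only if the restricted lists back it.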